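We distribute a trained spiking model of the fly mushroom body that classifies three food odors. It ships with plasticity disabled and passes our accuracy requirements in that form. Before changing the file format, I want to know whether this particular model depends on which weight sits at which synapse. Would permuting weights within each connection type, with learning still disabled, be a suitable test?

Yes. A shuffle is insufficient when you want to claim that a training gain required learned connectivity, which takes a random network matched for final excitation/inhibition balance. You are asking about one model's dependence on its arrangement, and its frozen, unshuffled version already works. With both copies frozen, arrangement is the only difference.

Make several independent permutations, present the same odors to every copy, and train a new readout for each. Compare held-out accuracy with the original's. If it drops consistently, report that this model depends on where its weights sit.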